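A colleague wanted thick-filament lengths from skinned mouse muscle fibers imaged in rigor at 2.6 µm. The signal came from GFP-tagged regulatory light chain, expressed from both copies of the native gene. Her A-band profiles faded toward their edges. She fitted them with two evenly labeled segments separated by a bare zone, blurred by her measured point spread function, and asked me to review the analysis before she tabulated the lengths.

Her model is appropriate. Extra label outside overlap is a concern when subunits are partly exchanged into rigor muscle, probably because the crowded lattice hinders entry. Even then, reports are mixed and each preparation needs checking. Her light chains were genetically tagged and incorporated in the living animal, so rigor came only after the label was in place. Separate zonal densities would add needless parameters, and ordinary blur accounts for the fading edges. She should inspect the residuals as usual and report the fitted tip-to-tip distances.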